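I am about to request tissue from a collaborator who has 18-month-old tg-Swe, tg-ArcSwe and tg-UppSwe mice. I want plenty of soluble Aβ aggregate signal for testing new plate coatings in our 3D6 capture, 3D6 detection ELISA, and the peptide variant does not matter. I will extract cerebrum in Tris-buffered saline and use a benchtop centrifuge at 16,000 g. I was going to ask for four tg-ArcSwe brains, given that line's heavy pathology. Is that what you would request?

Ask for tg-UppSwe instead. At 18 months it gives more 3D6-3D6 signal in a 16,000 g supernatant than either other line, although it holds much less total Aβ. Heavy pathology would lead you to a weaker source for this fraction.

Bead-homogenise the cerebrum at 1:5 tissue to buffer, spin for one hour at 16,000 g and 4 °C, and titrate the supernatant beside wild-type extract. As a safeguard, keep it mixed while pipetting and avoid any extra clearing step.

Much of the signal pellets at 100,000 g, so state your spin and avoid calling the material small oligomers. It may be fragments of diffuse plaques or large assemblies formed outside plaques, and neither explanation is established.

If you later need aggregates that remain soluble at 100,000 g, use tg-ArcSwe or tg-Swe, because tg-UppSwe then ranks last. With another age or antibody pair, compare several brains per line in your intended fraction. For the coating tests you describe, request four tg-UppSwe brains and a wild-type control.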